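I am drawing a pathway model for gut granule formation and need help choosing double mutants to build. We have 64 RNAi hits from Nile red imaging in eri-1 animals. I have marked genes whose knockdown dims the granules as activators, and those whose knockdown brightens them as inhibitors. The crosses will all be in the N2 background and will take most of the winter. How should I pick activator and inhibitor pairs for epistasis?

Establish the signs in N2 before choosing pairs, because every cross depends on them. Your labels assume that eri-1 merely magnifies what happens in wild type. Many hits will indeed be fainter in N2, but a few may point the other way, even strongly. You could spend the winter on a supposedly opposing pair whose members act alike.

First, image all 64 knockdowns in both strains in the same sessions and at the same stage. Include empty vector, plus pgp-2 and glo-3, which should dim both strains.

Next, express each result as log2(knockdown signal / that strain's empty-vector signal). Test in both directions and keep results that contradict your diagram. Graph N2 against eri-1 with the diagonal and both zero lines, and examine the quadrants where signs disagree, however good the correlation is.

Sort the genes into retained, weakened, unresolved and reversed groups. A gene is reversed when one strain's confidence interval is wholly above zero and the other's wholly below. Repeat those with fresh cultures, and review their images for arrest, stunting or gut damage that could change dye uptake.

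For each confirmed reversal, feed eri-1 animals the clone diluted with empty-vector bacteria. If a lower dose gives the N2 direction, depth of depletion is the likely explanation, and a null allele might behave differently from a weak one. If it does not, compare intestinal with neuronal knockdown, since eri-1 opens normally resistant tissues to RNAi. Both explanations remain unproven, and batch effects or eri-1 physiology could contribute.

Finally, choose your first pairs from genes with clear, consistent directions in both strains, and stain the single mutants before crossing. Leave reversed genes on the diagram with unsigned arrows until an allele or tissue-specific rescue settles their role.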